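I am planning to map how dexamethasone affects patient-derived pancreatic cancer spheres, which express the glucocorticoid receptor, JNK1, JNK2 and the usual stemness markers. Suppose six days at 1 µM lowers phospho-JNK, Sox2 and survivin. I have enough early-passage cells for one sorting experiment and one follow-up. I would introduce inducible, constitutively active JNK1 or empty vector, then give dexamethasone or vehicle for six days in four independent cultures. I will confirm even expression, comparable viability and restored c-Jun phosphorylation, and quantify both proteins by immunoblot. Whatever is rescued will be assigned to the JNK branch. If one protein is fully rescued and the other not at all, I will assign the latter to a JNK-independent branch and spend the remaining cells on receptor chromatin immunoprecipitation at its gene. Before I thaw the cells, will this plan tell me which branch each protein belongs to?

Your checks cover several ways a rescue can mislead. Even expression makes an unresponsive subpopulation unlikely, comparable viability argues against selective death, and the vehicle arms will show whether active JNK1 simply raises a protein regardless of treatment. If the dexamethasone effect disappears across four cultures, assigning that protein to the JNK branch is reasonable.

The protein that stays down is harder to interpret, and it is the one that would receive your remaining cells. Does the construct put back everything that dexamethasone took away from JNK signalling? Your spheres express both JNK1 and JNK2, and glucocorticoids can suppress both, for example by inducing the phosphatase DUSP1. You would restore only JNK1. The two kinases overlap, but they are not interchangeable for every target. Because JNK1 phosphorylates c-Jun efficiently by itself, that readout could recover completely while JNK2 remains suppressed.

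Suppose, then, that survivin can be maintained by JNK1 while Sox2 needs JNK2, or the reverse. You would see one protein fully rescued and the other untouched, with every check passed, although both lie downstream of JNK. The successful rescue would make the mistaken assignment especially persuasive. Chromatin immunoprecipitation would probably not correct it, because the receptor can occupy sites without regulating the nearby gene, and finding no occupancy would leave any number of indirect routes open.

I cannot tell you how likely that division of labour is in this patient's cells, but I am confident that the present plan cannot distinguish it from independence. You need to see what happens when both kinases lose activity without dexamethasone, and that requires only extra wells from the same sort.

Before thawing, add an arm in which empty-vector cells receive a pan-JNK inhibitor such as JNK-IN-8 for the six days, with c-Jun phosphorylation suppressed at least as far as by dexamethasone. If the unrescued protein falls, leave it unassigned, since inhibitors have other targets, and use the follow-up on JNK2. Spend the cells on chromatin immunoprecipitation only if that protein holds steady under JNK inhibition.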